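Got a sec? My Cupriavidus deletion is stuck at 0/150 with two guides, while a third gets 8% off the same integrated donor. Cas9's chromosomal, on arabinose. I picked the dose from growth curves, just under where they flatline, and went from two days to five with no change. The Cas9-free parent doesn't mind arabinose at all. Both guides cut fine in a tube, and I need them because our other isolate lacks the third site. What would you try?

I'd try a short, strong arabinose pulse, because those two guides probably need more Cas9. Growth curves show what cells tolerate continuously, but they can survive several times that dose briefly. A strong guide could still give 8% under mild induction while weaker ones give nothing. Cutting in a tube doesn't establish activity in cells, and extra days won't help once survivors have grown up.

First check on the map that neither site survives in the donor arms or deletion junction, because that would kill your correct edits. Then grow the integrant overnight without donor selection or arabinose so that second crossovers accumulate. Wash, induce in fresh medium at about five times the flatline dose for one generation, and plate without arabinose. Keep selection for the guide, but omit it for the donor, since its backbone has to leave.

Pulsing may not help in Cupriavidus, particularly if the promoter is already saturated, so compare about 2, 5 and 10 times the flatline dose with no arabinose and your usual induction. Include the third guide and a nontargeting control, and take the best deletion frequency that leaves enough colonies.

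Patch about 300 colonies, including small ones, for loss of the donor marker. That gives a 95% chance of catching a 1% event, whereas 0/150 only puts you below about 2%. Confirm sensitive colonies by PCR from outside the arms and sequencing.

If that fails, spot tenfold dilutions of the same strains on no arabinose and on about 0.25, 1, 4 and 10 times your current dose, since the flatline may have been the killing you want. If a dose kills at least a hundredfold with the targeting guides and spares the control, plate on it and screen about 48 survivors. If only the third guide kills, sequence the other two cassettes and their genomic sites, then express both together or replace those spacers. A stronger guide promoter is unlikely to help while Cas9 is limiting.

You may not need these particular guides, either. Any unique site inside the deletion will do, including the other isolate's version of the third site if it still has a PAM. Failing that, sacB counterselection with the same arms avoids guides altogether.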